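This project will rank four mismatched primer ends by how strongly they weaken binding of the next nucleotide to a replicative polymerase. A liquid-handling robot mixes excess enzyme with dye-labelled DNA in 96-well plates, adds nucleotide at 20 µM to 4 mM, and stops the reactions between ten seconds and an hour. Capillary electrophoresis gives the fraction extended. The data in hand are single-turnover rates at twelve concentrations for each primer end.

A ranking taken straight from the rate midpoints could understate some affinities by as much as an order of magnitude and put the mismatches in the wrong order. Electrophoresis counts product, and product formation may keep accelerating after the active site is full if a second nucleotide weakly binds and stimulates it. Neither slow chemistry nor a good hyperbolic fit excludes this.

The ranking will therefore rest on direct binding measurements. For each mismatch, we will titrate a functionally validated, fingers-labelled polymerase on excess dideoxy-terminated DNA, beginning near one hundredth of the rate midpoint. Fluorescence will be corrected for dilution and inner-filter absorption. A trapping experiment will give the release rate, and stopped-flow series at constant free magnesium will compare terminated and normal primers.

Raw fluorescence and electrophoresis data will be fitted jointly by numerical integration. An activated branch will be admitted only where simpler models fail, because the second site is an inference from a single system. Net Kd and K½ will be tabulated separately by primer. Mismatches giving no usable fluorescence will receive only a Km.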